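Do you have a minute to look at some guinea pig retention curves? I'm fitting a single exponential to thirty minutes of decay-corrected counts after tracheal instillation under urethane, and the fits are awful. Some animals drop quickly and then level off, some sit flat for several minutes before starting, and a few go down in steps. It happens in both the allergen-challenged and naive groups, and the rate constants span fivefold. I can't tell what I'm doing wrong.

You're probably just fitting the wrong model. A single exponential assumes one well-mixed pool that starts clearing immediately and empties completely, and mucus transport doesn't behave that way. Seeing the same shapes in both groups points to deposition and normal transport rather than allergen.

- A quick drop and plateau usually means some tracer cleared from the large airways while the rest ran deep into the lung, where it barely moves in thirty minutes. A smaller volume at a fixed depth, without an air chaser, should help.
- An initial flat stretch is probably transit time, because counts can't fall until tracer leaves the counting region. Keep the distance from deposit to boundary constant, and avoid scraping the mucosa.
- Steps are usually clumps of mucus crossing that boundary. Check their timing against swallowing, coughing or movement.

I'd drop the rate constants, normalize each curve to its starting counts, and use area under the retention curve over thirty minutes as the primary outcome, with percent cleared at thirty minutes as secondary. Both work for all three shapes, so your existing data are probably usable. Settle this and any exclusion rules before comparing groups. A model with a lag and plateau can describe the smooth curves, but will often be poorly constrained by so short a recording.

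If you have images, the quickest check is to replay them and plot position along the trachea against time. Lagging animals should show a moving bolus, and plateauing ones a distal deposit. A bolus that stays put suggests local injury, drying or deep anesthesia. Also make sure the region excludes the larynx and stomach, and that tracer isn't collecting at a cannula tip.

Next time, use about 5 to 10 µL, with consistent posture and time since induction, normal body temperature and humidified air. If scatter remains large, measure the velocity of a small tracheal spot, or switch to aerosol delivery if you need whole-lung clearance.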